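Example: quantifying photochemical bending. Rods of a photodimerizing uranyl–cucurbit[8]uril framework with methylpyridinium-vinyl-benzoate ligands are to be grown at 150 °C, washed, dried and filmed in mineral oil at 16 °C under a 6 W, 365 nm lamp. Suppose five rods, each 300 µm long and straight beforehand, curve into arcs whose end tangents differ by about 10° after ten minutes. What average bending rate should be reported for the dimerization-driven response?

Ultraviolet light dimerizes paired ligands mainly near the illuminated face, so that layer changes length relative to the back and the rod curves. Could lamp heating bend it instead? That would require a sustained temperature difference across the rod, but heat crosses a crystal tens of micrometres thick in roughly milliseconds. A 6 W lamp delivers very little power to so small a target, and the oil carries that heat away. Slight uniform warming would only expand the rod, and cannot explain curvature accumulating over minutes.

The average bending rate is therefore 10° divided by ten minutes, or **about 1° per minute** (0.017° per second), for 300 µm rods under this illumination.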